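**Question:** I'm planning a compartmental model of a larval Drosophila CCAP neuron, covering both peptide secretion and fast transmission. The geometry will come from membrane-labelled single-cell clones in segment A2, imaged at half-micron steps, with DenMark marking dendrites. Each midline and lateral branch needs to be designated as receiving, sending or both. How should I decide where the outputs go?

**Best answer:** Most people would worry about overlapping cells mimicking a mixed branch, but your single-cell clones remove that problem.

The harder issue is that "output" covers two physically different things. A method tuned to one variety records the other as zero. Mass spectrometrists meet this when searching for peptides crosslinked to RNA: allowing one phosphate per nucleotide yields matches while silently omitting a two-phosphate class that can be the largest.

Your equivalent of that incomplete list would be syt::GFP, the customary output marker. In these cells it probably reports mainly peptide-filled dense-core vesicles, and it can leave midline branches with clear-vesicle synapses almost unlabelled. Your model would then lack a route for fast output, however convincing the lateral puncta looked.

Compare syt::GFP, nsyb::GFP and peptide immunostaining region by region, and give synaptic output and peptide release separate parameters. Provisionally treat branches with DenMark and nsyb::GFP but no peptide as both receiving and sending. Where all the labels coincide, add peptide release. Before fixing the midline assignment, use serial-section immunogold electron microscopy to confirm clear-vesicle clusters or dense bars opposite postsynaptic thickenings.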